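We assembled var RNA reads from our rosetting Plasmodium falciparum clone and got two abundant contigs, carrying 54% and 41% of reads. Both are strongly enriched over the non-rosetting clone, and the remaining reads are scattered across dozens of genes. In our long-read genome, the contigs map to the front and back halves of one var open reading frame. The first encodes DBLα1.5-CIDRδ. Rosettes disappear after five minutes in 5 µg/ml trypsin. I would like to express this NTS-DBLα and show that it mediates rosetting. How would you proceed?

Most people would start by making that one NTS-DBLα and testing it, and here that is the right choice.

A wider search is needed when separate var genes are each abundant and enriched. Their products may share a cell surface, so a passenger can look exclusive to the rosetting line and stain as widely as the adhesin. That possibility rests on very few cultured lines, but it justifies testing all such candidates together, even those weakly transcribed in non-rosetting parasites.

Your two contigs, however, belong to one open reading frame. They describe a single transcript with 95% of the reads, which leaves no second abundant variant. Its head structure favors rosetting, and the trypsin sensitivity fits PfEMP1. You need only the usual functional confirmation.

1. Express the NTS-DBLα. Make the neighboring CIDRδ as a separate protein for comparison and as a second immunogen. The downstream domains can wait.

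2. Add each protein to uninfected erythrocytes, beginning at 100 µg/ml, and leave them on ice for an hour. Measure binding by flow cytometry, with one known rosetting NTS-DBLα and one non-rosetting NTS-DBLα as controls.

3. Raise IgG and stain live mature infected cells from both clones. Expect the stained fraction to track the rosette frequency.

4. Treat rosetting cultures with anti-NTS-DBLα IgG across 0.1–100 µg/ml for an hour at 37°C. Count rosettes against cultures given IgG to an irrelevant variant. An effective antibody should break up most rosettes toward the top of that range.

5. Report this variant as the adhesin if surface staining, erythrocyte binding and disruption all agree.

Should binding fail, check that the protein is folded before moving on to other domains of the same variant. Should disruption alone fail, remember that an antibody can recognize the correct domain without blocking it.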